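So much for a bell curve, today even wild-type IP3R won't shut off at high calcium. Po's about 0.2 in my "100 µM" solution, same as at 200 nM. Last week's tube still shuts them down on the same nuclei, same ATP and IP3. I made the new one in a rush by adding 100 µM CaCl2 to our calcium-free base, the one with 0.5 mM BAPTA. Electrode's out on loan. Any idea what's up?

Your BAPTA is almost certainly soaking up the calcium. With 100 µM total calcium, 500 µM BAPTA and a Kd near 200 nM, free calcium is only about 50 nM, so you never reached the inhibitory side. Po can vary steeply down there, so don't read much into the match with 200 nM.

1. Remake it with about 600 µM total CaCl2, enough to saturate the BAPTA and leave 100 µM over. To rescue today's tube, add another 500 µM, or 5 µL of 100 mM stock per mL.

2. Allow for ATP, which also binds calcium. With 0.5 mM ATP and no magnesium, you'll need roughly another 200 to 300 µM. Put the full recipe into MaxChelator for the actual amount.

3. Recheck the pH, since calcium binding to ATP can release protons.

4. Test it alongside last week's tube. If both shut the channels down, you're sorted. If only the old one does, check the CaCl2 stock and dilution, and use the old tube meanwhile.

Save an aliquot to measure when the electrode returns, along with some of the faulty batch. Today's recordings may still be usable as a low calcium point.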